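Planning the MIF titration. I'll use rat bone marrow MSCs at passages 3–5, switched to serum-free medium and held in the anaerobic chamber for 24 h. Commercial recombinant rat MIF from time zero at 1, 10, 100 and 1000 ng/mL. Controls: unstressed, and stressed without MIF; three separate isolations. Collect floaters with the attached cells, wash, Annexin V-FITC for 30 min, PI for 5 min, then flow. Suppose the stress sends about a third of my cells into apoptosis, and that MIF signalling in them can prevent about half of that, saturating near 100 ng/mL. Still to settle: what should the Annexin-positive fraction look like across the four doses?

I'll anchor the two ends first. Stress alone gives about 33% Annexin-positive cells, and preventing half of that leaves about 17%. If roughly 5 points are background death that MIF can't touch, the floor is nearer 19%. With saturation near 100 ng/mL, a simple binding curve would put the half-maximal effect somewhere around 10 ng/mL, though that placement is rough.

I wonder whether the cells' own MIF could flatten the curve, since MSCs secrete it and hypoxia encourages that. It would have to approach saturating levels early enough to protect them. I'm starting in fresh medium, though, and secreted MIF accumulates gradually, while the added protein is there from time zero. At most, I'd expect it to blur the lowest dose or two.

I also wonder about the top dose, where endotoxin carried with the recombinant protein would be greatest. At a typical specification of under 1 EU per microgram, I'd be adding at most roughly 0.1 ng/mL, which is unlikely to shift MSC apoptosis appreciably. I have no good reason to predict a rebound there. Pooling the floaters also means I won't be selectively discarding dead cells.

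So I expect a fall followed by a plateau: roughly 31–33% at 1 ng/mL, 24–27% at 10, 17–20% at 100, and about the same at 1000, counting both PI-negative and PI-positive Annexin-stained cells. The lowest dose will probably be indistinguishable from stress alone, and the plateau should stay well above the unstressed control. I'd run the titration as planned.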